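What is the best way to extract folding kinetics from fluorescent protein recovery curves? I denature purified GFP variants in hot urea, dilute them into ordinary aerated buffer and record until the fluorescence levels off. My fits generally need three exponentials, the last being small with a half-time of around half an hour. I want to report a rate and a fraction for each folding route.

A half-time of around half an hour corresponds to about 0.02 min⁻¹, which is also how fast the GFP chromophore matures. Such a phase can appear without deliberate reduction, apparently because some purified protein is immature, and it typically makes up 10–20% of recovery. Proline-limited folding is roughly eight times faster, so test this phase before calling it a route.

For every variant, denature another aliquot with 5 mM dithionite and dilute it into your usual buffer, free of dithionite. Follow reoxidation for about five half-times and obtain kmat from a single rising exponential. Compare it with the freely fitted third rate from that variant's ordinary curve.

When they agree within uncertainty, report only two folding routes, with fractions A1/(A1 + A2) and A2/(A1 + A2) calculated from the faster amplitudes. Give A3/(A1 + A2 + A3) as maturation, and specify whether your yield counts it. When they differ, consider trapped intermediates or aggregation. A rate match is circumstantial, but you can check it by excluding oxygen, which should suppress the last phase.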